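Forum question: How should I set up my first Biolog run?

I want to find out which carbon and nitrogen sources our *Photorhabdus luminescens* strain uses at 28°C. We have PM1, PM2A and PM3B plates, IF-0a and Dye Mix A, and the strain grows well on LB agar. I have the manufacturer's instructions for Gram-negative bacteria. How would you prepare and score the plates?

Best answer: Replace the IF-0a, which is reported to inhibit *Photorhabdus* growth and respiration. Tested strains also cannot use inorganic nitrogen, so the standard setup risks false negatives across whole plates.

Make sterile, ammonium-free M9 with 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8, and add Dye Mix A to 1×. For PM1 and PM2A, supply nitrogen as 0.05% w/v Casamino Acids. For PM3B, omit these and supply carbon as 20 mM D-mannose.

Suspend 48-hour LB colonies in the matching mix to 85% transmittance, then dilute 0.12 mL to 12 mL in that mix. Load 100 µL per well on triplicate plates and read every 15 minutes for 48 hours. Call a substrate positive only if its curves consistently exceed the negative control. This shows respiration, which need not mean growth.

The evidence is thin, so first compare both fluids on your strain, with identical dye and cell density and both supplements in each. Weaker color in IF-0a implicates the fluid.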